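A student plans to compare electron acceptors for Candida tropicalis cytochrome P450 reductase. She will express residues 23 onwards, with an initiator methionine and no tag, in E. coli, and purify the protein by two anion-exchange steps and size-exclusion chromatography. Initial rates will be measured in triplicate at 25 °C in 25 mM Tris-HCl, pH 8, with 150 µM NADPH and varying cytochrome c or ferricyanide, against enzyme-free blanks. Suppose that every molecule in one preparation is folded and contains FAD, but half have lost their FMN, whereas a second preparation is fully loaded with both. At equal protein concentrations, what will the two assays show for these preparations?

Let's draw the electron path first. NADPH gives a hydride to FAD, FAD passes electrons to FMN, and FMN delivers them to a protein partner. Cytochrome c takes its electrons from FMN, whereas the small ferricyanide ion can take them directly from FAD. These assignments come largely from mammalian reductase, but the Candida enzyme has the same conserved arrangement of flavin domains, so we can expect them to carry over.

We might worry that removing the membrane anchor makes this a poor model, since truncated reductases often support membrane-bound P450s badly. That would matter if we were claiming P450 activity. Both acceptors here are soluble and need no anchor, and both preparations have the same truncation, so it does not affect this comparison.

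Could the FMN-free molecules be rescued by their neighbours? We have added no free FMN, and swapping the existing FMN between proteins would still leave only half the sites occupied. Electron transfer from one reductase molecule to another should be far slower than internal transfer at the roughly nanomolar concentrations used in these assays. It would have to rival normal turnover to hide the deficit, which is very unlikely.

At equal protein concentrations, we therefore expect the half-depleted preparation to reduce cytochrome c at about half the rate of the fully loaded one. Its apparent Vmax will be roughly halved, with little change in Km, because the working molecules are normal. Ferricyanide reduction should be about the same in both preparations, since every molecule retains FAD. The ratio of cytochrome c to ferricyanide activity will thus fall by about half, and the ferricyanide assay alone would not reveal the loss. Preincubating with FMN should restore much of the missing cytochrome c activity while changing ferricyanide activity little.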